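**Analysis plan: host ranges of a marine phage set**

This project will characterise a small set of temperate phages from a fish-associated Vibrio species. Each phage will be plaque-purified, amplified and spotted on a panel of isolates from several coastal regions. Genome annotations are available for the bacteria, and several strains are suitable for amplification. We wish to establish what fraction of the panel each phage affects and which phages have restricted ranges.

Standard practice is to amplify each phage on one strain, but this leaves any influence of that strain invisible. Temperate Vibrio anguillarum phages can inhibit several times as many isolates after growth on a different host, although not every stock broadens. If our phages share that behaviour, a single lysate could make a broad phage look restricted.

**Stocks.** Each phage will be amplified on at least two strains, beginning with one phage as a check before we commit to the set. Matching defence annotations will not excuse the second strain, since stocks can differ despite them.

**Assay.** All stocks will be diluted to a single titre in the interval 10^8–10^9 PFU/mL. We will place 10 μL on each of three lawns per isolate, made with 0.3 mL of culture in 4 mL of 0.4% marine broth top agar. Zones will be graded clear, turbid or absent, and the fraction inhibited will be calculated for each stock.

**Controls.** Serial dilutions and lysates of the uninfected amplification strains will accompany the spots. We will claim infection only where plaques appear, and will not attribute a zone to phage on its appearance alone when the control lysate reproduces it.

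**Discordant stocks.** Both will be sequenced to detect mutations and contaminating phages. To exclude soluble inhibitors, they will be banded in 1.3–1.6 g/mL CsCl for 24 hours at 100,000 × g and 4 °C, adjusted to 10^9 PFU/mL and spotted again. Each will then be passaged through the other's host. If a surviving difference comes from a non-genetic property conferred by the host, as we would think most likely, the profile should follow the latest host.

**Reporting.** Every range will appear with its amplification strain. We will describe a phage as restricted only when all its tested stocks are narrow, and will limit that statement to the hosts and panel used.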